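Seeing tidy muscle in a steroid-treated zebrafish larva, you might decide that the drug has done no harm. Yet its fibers can be fragile, and probably stay attached only because larvae swim so little. Warm the awake fish to make them swim, and fibers detach, revealing differences between genotypes.

A mutant DNA repair protein can give similar false comfort. It fails in cells but works normally in a test tube at ordinary salt, which possibly steadies its weakened contacts with its partners. Slightly more salt exposes the defect while sparing the normal protein. In both cases, an undemanding assay makes unequal things look equal.

Users bring us questions like this one.

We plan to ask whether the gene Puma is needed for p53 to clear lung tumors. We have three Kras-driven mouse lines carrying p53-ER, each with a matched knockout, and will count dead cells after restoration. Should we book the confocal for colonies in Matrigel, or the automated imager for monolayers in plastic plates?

One option measures a difference far from the setting where it matters. If that setting is needed to bring out the response, both groups will score near zero. Monolayers could be your idle larvae: with no death in the parent, the knockout has nothing to prevent, and Puma looks dispensable.

We recommend the confocal. Restoring p53 in such lines can cause arrest alone on plastic, but arrest and apoptosis in Matrigel, resembling tumors. Nobody knows why, so there is no equivalent of a salt concentration to adjust. Findings differ between labs, so check your parental lines in both formats.

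Embed about 5,000 cells per well in 3:2 Matrigel and medium. After 48 hours, start daily 100 nM 4-hydroxytamoxifen or vehicle. At 72 hours of treatment, stain intact gels for live and dead cells, and parallel gels for cleaved caspase-3. Interpret the knockout only where both death measures rise in its parent.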